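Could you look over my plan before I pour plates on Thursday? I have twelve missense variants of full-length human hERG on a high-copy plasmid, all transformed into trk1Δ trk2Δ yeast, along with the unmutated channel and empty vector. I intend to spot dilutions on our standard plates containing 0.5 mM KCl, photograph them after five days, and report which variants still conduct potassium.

Change the potassium first. At 0.5 mM, expect even unmutated hERG to fail, making every variant look dead. It lowers the cells' potassium requirement only modestly, so selection must sit just below the level where empty-vector cells start growing. Plan on about 7.5 mM KCl, within the likely window of 5–10 mM. Results differ between laboratories, so first spot washed cells of both controls on your own medium at 0, 1, 2, 5, 7.5, 10, 15, 20, 30 and 100 mM. Use the concentration that separates them best while empty vector barely grows.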